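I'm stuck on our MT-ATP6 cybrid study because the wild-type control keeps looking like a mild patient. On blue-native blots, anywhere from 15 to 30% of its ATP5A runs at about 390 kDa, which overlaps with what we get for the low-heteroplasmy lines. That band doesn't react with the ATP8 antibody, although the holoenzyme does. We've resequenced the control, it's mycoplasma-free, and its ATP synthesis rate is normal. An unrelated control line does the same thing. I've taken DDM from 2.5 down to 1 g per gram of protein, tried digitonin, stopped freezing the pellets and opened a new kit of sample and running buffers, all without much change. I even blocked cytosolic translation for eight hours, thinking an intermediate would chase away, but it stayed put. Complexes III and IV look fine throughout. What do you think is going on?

The band is almost certainly free F1, given its size and lack of ATP8. With normal ATP synthesis, two affected controls and no chase, my best bet is that Coomassie G-250 is splitting it from Fo during the assay. Every change you tried kept the dye, and III and IV can survive conditions that split V.

Switch to high-resolution clear-native PAGE, where detergent micelles supply the charge. Keep Coomassie out entirely, and load your DDM extract with a tenth volume each of 50% glycerol and 0.1% Ponceau S. Run at 4°C, starting with a cathode buffer of 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, pH 7.0.

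First, run one control extract both ways. If F1 largely disappears without dye, remeasure all your lines by clear-native. Don't subtract the control's F1 as baseline, since mutant enzyme may split to a different extent. You can also cut out the holoenzyme band and rerun it by blue-native, where fresh 390 kDa material shows that the procedure can generate it.

If the band persists without dye:

1. The blot may be exaggerating a small pool, because F1 transfers more readily and the holoenzyme signal saturates. Run a twofold dilution series and see whether the percentage falls.

2. Isolation may be damaging the enzyme. Compare directly solubilised cells with isolated mitochondria.

3. Your host line may carry a real, stable F1 pool, which needn't chase away. Suspect this if the band survives these tests and appears in the parental line. In that case, report it as baseline across several control clones and use ATP synthesis as your main readout.

Low-heteroplasmy lines may simply assemble Complex V normally.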